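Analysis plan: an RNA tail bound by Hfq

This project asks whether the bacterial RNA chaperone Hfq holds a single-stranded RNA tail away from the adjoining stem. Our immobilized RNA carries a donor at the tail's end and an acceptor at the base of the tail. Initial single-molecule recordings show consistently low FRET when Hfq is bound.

Before concluding that the tail stays extended, we will compare the current acceptor with ones about four and eight base pairs into the stem, keeping the donor and conditions unchanged. The tip might approach a site our present acceptor barely senses, and moving the dye along and around the helix can reveal much larger excursions. We will inspect individual traces for spikes against each construct's own bare and bound baselines. Because the precedent is a single DNA system, we will find the best position empirically. Until then, looping elsewhere remains possible.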